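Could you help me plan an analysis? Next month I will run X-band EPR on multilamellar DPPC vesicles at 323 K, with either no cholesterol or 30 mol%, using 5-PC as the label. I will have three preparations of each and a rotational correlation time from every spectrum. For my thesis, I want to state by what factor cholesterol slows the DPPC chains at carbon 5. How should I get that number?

The spectra give the label's factor. In simulated fluid DPPC, cholesterol slows 5-PC about twofold, yet strongly orders the host's carbon 5 while barely changing its effective correlation time. Results differ between labs, so check yours.

Simulate both labelled compositions at 323 K. Follow the cross product of the nitroxide's N–C bonds and that of the host's carbon-5 C–H bonds. Fit each axis's P2 autocorrelation with two exponentials plus a plateau, S², keeping order separate from the amplitude-weighted time. Assign your factor to DPPC only if probe and host time ratios agree within small errors from independent runs.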